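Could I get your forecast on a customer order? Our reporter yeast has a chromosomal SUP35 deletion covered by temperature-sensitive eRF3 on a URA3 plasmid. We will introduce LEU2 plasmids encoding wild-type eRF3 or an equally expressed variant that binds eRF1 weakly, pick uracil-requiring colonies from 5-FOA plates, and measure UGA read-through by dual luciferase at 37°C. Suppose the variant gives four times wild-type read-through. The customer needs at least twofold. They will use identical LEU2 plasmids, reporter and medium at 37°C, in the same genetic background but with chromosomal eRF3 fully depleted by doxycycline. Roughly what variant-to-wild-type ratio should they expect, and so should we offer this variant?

Read-through reflects competition between termination and near-cognate tRNA at the UGA, so we need to compare the pools of working eRF3 in the two strains. If our cells still held the temperature-sensitive protein, it could contribute residual activity or tie up eRF1 at 37°C, and our ratio might not transfer, though reports of such interference are mixed. But we are picking uracil-requiring colonies from 5-FOA, which selects for loss of that plasmid. Growing a colony takes twenty or more doublings, diluting any inherited protein about a millionfold.

Could we have kept the plasmid with a mutated URA3? Such mutations are orders of magnitude rarer than ordinary plasmid loss, so they would dominate only if the variant could barely support life. A fourfold rise from a typical basal read-through below one percent still leaves the great majority of termination events successful, which gives us little reason to suspect that.

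On the customer's side, leftover wild-type eRF3 would compete well against a weak binder and compress the ratio. However, their chromosomal protein is fully depleted, so they too are relying on the LEU2 plasmid alone. Doxycycline at ordinary repressing doses should have little effect on cytoplasmic termination, and both of their strains will receive it. Temperature, medium, background and stop-codon context all match, so any heat sensitivity of the variant is already included in our measurement.

That leaves ordinary variation in plasmid copy number and luciferase readings, and perhaps some difference between sustained loss and recent depletion. These would have to halve the ratio before the order failed, and nothing here points to a shift that large.

We should forecast about fourfold wild-type read-through and offer the variant. Both assays measure cells whose only eRF3 comes from the same LEU2 plasmids, so we can be quite confident of clearing the twofold requirement.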